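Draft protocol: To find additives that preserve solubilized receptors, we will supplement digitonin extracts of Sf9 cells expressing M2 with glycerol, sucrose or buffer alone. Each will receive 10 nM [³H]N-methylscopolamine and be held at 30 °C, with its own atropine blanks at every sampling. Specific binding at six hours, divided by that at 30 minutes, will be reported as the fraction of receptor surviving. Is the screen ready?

Comments: One might fear that the additives will alter nonspecific binding, but the matched blanks cover that. The weaker point is that a falling signal is equated with destruction, and an early reading with the intact state. A signal can also fall because undamaged material is settling into a state that gives less of it. Two time points cannot separate these explanations, which differ mainly in where the fall ends.

In this screen, the reference sample sits close to a transient maximum, and the later decline probably reflects sites adopting lower affinity. Functional receptor would be scored as dead, and an additive that merely delayed the adjustment would be declared a stabilizer.

Without additives, binding in this system overshoots at about 20 minutes and comes to rest at a nonzero level that lasts from 9 to 21 hours. An equilibrium reference needs about 15 hours, whatever the dissociation half-life suggests. True inactivation can occur too, and additives may change the timing, so revise the screen in this way.

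1. For each condition, follow binding below, near and above 10 nM, closely through the first hour and then at 3, 6, 9, 15 and 21 hours.
2. Take the reference value from the observed plateau, at about 15 hours for buffer alone.
3. If a fragile subpopulation might explain the initial drop, add saturating radioligand late. Binding should recover if the sites have only weakened.
4. Extend the incubation, and rank additives by continuing loss beyond the plateau.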